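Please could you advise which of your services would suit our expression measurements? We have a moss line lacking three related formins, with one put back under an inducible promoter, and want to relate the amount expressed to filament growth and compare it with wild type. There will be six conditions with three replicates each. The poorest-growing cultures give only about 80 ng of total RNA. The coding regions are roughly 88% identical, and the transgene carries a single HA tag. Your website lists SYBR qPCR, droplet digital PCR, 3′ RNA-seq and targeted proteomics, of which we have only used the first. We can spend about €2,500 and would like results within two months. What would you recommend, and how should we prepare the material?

We recommend droplet digital PCR. It works with little RNA and gives absolute counts, so you can compare the transgene with both its native counterpart and all three formins combined. At 88% identity, specific assays should be feasible.

1. Plan one assay per formin and two reference genes. For the restored formin, target coding sequence shared by the transgene and native gene, with primer ends on differences between paralogues. Check specificity on triple knockout cDNA.
2. If you induce with estradiol, choose your six conditions from a growth pilot, since graded rescue in moss can occur entirely below 1 nM. Try zero, roughly twofold steps from 0.02 to 1 nM, and 1 µM, filling that gap if 1 µM adds growth or expression. Where transcripts are too scarce to distinguish cultures, rank them by dose.
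3. Grow three independent cultures per condition, adding wild type and the knockout if they aren't among your six. Match age, solvent and induction time, and image filaments just before harvest.
4. Blot and snap-freeze the tissue, extract with a low-input column kit including DNase, and elute in about 15 µl. Quantify by fluorometry.
5. Send RNA on dry ice. Allow 40 to 50 ng per sample for reverse transcription, plus some for controls without reverse transcriptase. Send spare wild-type RNA first for assay testing.

Your budget and two months look realistic, subject to a quote and scheduling. SYBR qPCR with copy-number standards is the cheaper fallback. Choose 3′ RNA-seq only if you also want genome-wide responses, as formin counts may be low and the transgene's 3′ end probably differs. Targeted proteomics would probably exceed your material and budget. An anti-HA blot can compare protein between induced cultures, though not with wild type.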